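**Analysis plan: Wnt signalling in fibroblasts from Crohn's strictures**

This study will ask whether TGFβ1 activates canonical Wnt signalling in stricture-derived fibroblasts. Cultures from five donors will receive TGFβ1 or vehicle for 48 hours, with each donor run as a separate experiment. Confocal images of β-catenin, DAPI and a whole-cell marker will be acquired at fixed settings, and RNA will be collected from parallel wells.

**Primary outcome.** We will compare per-cell nuclear:cytoplasmic β-catenin ratios. Nuclear intensity and dephosphorylated β-catenin are insufficient because TGFβ can elevate both through cell-wide accumulation, without canonical transcription.

**Calculation.** DAPI will define the nucleus, and the rest of the cell mask will define cytoplasm. Each compartment's mean will be corrected by subtracting its secondary-only background, and the nuclear value divided by the cytoplasmic value. Donor medians will enter a paired analysis and be tabulated with both intensities.

**Controls.** APC knockdown, compared with non-targeting siRNA, must raise the ratio before we interpret a negative result. If spreading changes, we will repeat the analysis using perinuclear rings.

**Decision rule.** Increases in both nuclear intensity and ratio will count as support for activation. Higher intensities with an unchanged or reduced ratio will be reported as accumulation without nuclear enrichment.

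**Validation.** Results across laboratories are inconsistent, and a single time point may miss transient signalling. We will therefore check the conclusion against AXIN2 expression in serum-matched wells from every donor.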